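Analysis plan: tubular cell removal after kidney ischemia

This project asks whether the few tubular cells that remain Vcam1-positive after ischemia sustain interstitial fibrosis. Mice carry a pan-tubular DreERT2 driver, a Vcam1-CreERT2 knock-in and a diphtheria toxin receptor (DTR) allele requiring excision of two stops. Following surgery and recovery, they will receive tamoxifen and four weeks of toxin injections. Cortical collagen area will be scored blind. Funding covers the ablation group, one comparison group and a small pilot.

The Dre driver acts throughout the tubular epithelium, although the intended targets are a small fraction of it. All the other recombined tubular cells will face a month of toxin with only the lox-flanked stop preventing receptor expression. Slight leak across so many cells could produce the very scarring we are measuring. A Vcam1-CreERT2;DTR group would match the knock-in but miss this injury, biasing the result against ablation.

Our comparison group will consist of littermates with tubular DreERT2 and DTR. They will undergo the same surgery and receive the same tamoxifen and toxin, since withholding either drug would conceal the background. The reported effect will be the difference in collagen between these groups, with the Vcam1 knock-in and Cre activity acknowledged as unmatched.

Support for this mechanism is slim and comes from liver. The pilot will therefore test the comparison genotype without ischemia, giving tamoxifen followed by toxin or vehicle and measuring creatinine, tubular death and collagen. We will shorten dosing as far as depletion allows, and switch systems if background nears the anticipated benefit.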